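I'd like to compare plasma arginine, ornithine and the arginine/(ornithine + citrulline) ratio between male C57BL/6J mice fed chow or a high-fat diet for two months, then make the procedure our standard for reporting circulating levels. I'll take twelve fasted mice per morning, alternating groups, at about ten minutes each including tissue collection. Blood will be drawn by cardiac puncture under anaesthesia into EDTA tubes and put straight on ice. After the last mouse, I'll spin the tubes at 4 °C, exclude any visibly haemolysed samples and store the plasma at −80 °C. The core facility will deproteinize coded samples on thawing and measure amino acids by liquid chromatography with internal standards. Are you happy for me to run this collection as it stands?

Alternating groups balances time of day and fasting duration, and coding and internal standards protect the measurement. What I need to weigh is the wait before it. Twelve mice at ten minutes each leaves the first tube on ice for nearly two hours and the last for a few minutes.

During that wait, any arginase will convert arginine to ornithine, lowering your ratio's numerator while raising its denominator. Excluding haemolysed samples limits the red-cell contribution, but liver is rich in arginase, and enzyme leaking from it leaves plasma looking normal. Two months of high-fat feeding can injure hepatocytes, so that group may have more in its blood. EDTA won't reliably stop it, because the enzyme's manganese is tightly bound.

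Is ice enough? Plasma arginine is only around 100 µM, far below saturation for arginase, so each minute removes a roughly constant fraction. Suppose, for illustration, that a sample loses 2% a minute at body temperature and ice slows this tenfold. The first tube would still lose about 20 µM. Starting from 60 µM each of ornithine and citrulline, its ratio would fall from 0.83 to 0.57. Your actual rates are unmeasured, but it takes little activity to create a convincing difference.

Alternation gives the groups similar waits, but it cannot equalize their enzyme activity. You could therefore report a diet effect that developed largely in the tube, and even equal losses would distort the circulating levels you want to report. Spinning sooner would not be sufficient, since soluble arginase stays in the plasma and can resume working during thawing. Internal standards added at the core cannot recover earlier losses.

So I wouldn't run it as it stands. Spin each tube cold immediately after the draw, check for haemolysis, and deproteinize a measured volume of plasma straight away, using a precipitant and internal standards agreed with the core. Freeze those extracts, and make that short, fixed interval from draw to precipitation your standard.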